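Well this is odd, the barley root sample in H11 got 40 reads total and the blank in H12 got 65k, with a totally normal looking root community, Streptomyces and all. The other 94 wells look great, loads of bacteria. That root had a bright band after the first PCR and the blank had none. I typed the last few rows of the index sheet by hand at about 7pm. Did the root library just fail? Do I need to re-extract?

Your root library is almost certainly fine, and I wouldn't re-extract. Most likely the indexes for H11 and H12 are swapped in the rows you typed by hand. The root gave a band and the blank didn't, so the mix-up happened after the first PCR, and 40 reads is just what a clean blank looks like. Contamination wouldn't explain the root's reads vanishing.

Compare those two entries with the original index plate map, checking both i7 and i5. If they're reversed, correct the sheet and rerun the demultiplexing, or relabel the two sets of files, keeping the original sheet and a note of the change. Check the other hand-typed rows too, since a swap between two roots would look perfectly normal.

If the sheet is right, the index primers or first PCR products probably went into each other's wells during indexing. Any gel or concentration readings from before pooling will help, as a strong library in H12 would point to swapped products. See whether the 65k reads also cluster with H11's replicates, although that's only supporting evidence.

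If you can't trace the swap and the sample matters, repeat the PCRs for both from the existing extracts and add them to a later run. Otherwise, leave that root out, record why and carry on with the other 94.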